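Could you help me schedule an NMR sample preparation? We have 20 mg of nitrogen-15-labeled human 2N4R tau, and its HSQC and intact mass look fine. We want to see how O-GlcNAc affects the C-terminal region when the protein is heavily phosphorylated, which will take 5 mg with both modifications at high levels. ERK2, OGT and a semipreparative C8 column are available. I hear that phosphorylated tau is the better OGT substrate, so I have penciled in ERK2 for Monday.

Move ERK2 to the end, after two rounds of glycosylation and enrichment. Phosphate does help OGT, but only by about 1.4-fold, and it costs you the ability to enrich glycosylated tau on C8. The sugar hardly alters ERK2's total phosphate count. The net advantage is not well quantified, so track occupancy as you go.

On Monday, start a three-day reaction at 31°C and pH 7.6 containing 0.8 mM tau, 10 µM OGT and 10 mM UDP-GlcNAc. On Thursday, heat, centrifuge and cut the C8 peak into narrow fractions. Calculate sugars per molecule as (fraction mass − unmodified labeled mass)/203 Da, and save the best fractions.

Lyophilize the remainder, desalt it into ammonium bicarbonate, lyophilize again, and repeat the reaction and separation. Budget on keeping about a third of your protein, with roughly two sugars per molecule, which covers your needs.

Finally, treat the desalted pool at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. Heat, spin, desalt and keep everything. Check individual sites by HSQC, since occupancy will remain partial.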